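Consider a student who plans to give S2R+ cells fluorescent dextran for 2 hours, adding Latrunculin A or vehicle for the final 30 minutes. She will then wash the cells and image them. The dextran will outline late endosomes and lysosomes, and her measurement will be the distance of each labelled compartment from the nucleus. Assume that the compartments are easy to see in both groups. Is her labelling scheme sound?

Long dextran pulses can mislead when brightness is interpreted as entry. In these cells Latrunculin A slows both entry and exit, so the amount accumulated can conceal an entry defect.

Here, however, the dextran only marks compartments whose positions are to be measured. No conclusion depends on how fast it entered, and a long pulse is the right way to label late endosomes and lysosomes. A 1-minute pulse would barely reach them, and an efflux assay would add nothing to the question. The student should load both groups alike and measure the distances as planned.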